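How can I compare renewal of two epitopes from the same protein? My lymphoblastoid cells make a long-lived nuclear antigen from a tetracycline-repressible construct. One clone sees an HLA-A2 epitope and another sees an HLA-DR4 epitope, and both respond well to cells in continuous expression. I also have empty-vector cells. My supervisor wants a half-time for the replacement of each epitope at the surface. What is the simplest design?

Most people would first repress the construct, release it and time the return of recognition. For DR4, that mixes replacement with the slow rebuilding of the protein pool, which can add days.

Keep expression on and acid-strip both epitopes instead. Despite its reputation from short washes, class II recognition can be removed from cells that survive to present again.

After a PBS wash, give the cells 20 minutes on ice in 0.131 M citric acid, 0.066 M Na2HPO4, pH 3.1. Neutralise in plenty of complete medium, wash repeatedly and reculture. Sample these and untreated cells immediately, through day one and for several more days. Fix each sample (1% paraformaldehyde, then 0.2 M glycine, 10 minutes each) and wash, so recovery stops there.

With both clones below saturation, plot (stripped − empty vector)/(untreated − empty vector). The crossing at 0.5 is your half-time for recognition.

Only a handful of class II epitopes support this approach, so check that yours starts near zero, that cells remain viable, and that added peptide restores stimulation.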